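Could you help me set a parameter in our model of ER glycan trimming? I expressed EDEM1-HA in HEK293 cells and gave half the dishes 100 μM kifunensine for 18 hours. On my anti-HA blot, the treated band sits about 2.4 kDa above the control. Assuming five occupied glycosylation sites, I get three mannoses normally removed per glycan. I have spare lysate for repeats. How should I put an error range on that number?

First establish how much of that shift is sugar. After long kifunensine exposure, overexpressed EDEM1 can run high even without its N-glycans. Its signal sequence is cleaved slowly, and retaining it, a plausible but unproven cause, would add roughly 2–4 kDa, enough to mimic your result.

Denature both lysates and run each with and without PNGase F on one gel, with the digests adjacent. Confirm complete digestion. Subtract the digested gap from the undigested gap, then divide by 0.81 kDa (5 × 162 Da) for a rough count per glycan. Estimate your error from independent repeats of that corrected value.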